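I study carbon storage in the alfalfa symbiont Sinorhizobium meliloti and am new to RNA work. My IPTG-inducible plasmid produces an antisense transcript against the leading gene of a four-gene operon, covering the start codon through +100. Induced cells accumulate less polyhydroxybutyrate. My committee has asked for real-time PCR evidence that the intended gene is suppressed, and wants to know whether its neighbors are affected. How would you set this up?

A Ct value describes only the stretch of RNA between the primers, and different stretches of one message can have different fates. Where antisense binds, the signal may nearly vanish while sequence farther along stays close to normal. Downstream primers alone can therefore tell you that a working construct has failed. This has little direct support and has not appeared consistently across labs, so let your own amplicon comparison settle it for Sinorhizobium.

Your most important choice is a primer pair that sits on either side of +100. Set the forward primer between +10 and +30 and the reverse between +160 and +200. The product then depends on unbroken RNA through most of the bound region. Keeping the reverse primer fully outside matters, because an internal pair would amplify your antisense and plasmid as well.

Next, design supporting pairs for approximately +250 to +370 and for each of the three following genes. Detect the antisense with one insert primer and one from the transcribed part of the vector.

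Grow your strain and an empty-vector strain with and without IPTG. Take samples soon after induction and again later, as suppression can ease when antisense declines. After DNase treatment, reverse-transcribe with random hexamers and use that cDNA throughout.

Compute ΔΔCt = (target Ct − reference Ct) with IPTG − (target Ct − reference Ct) without IPTG. The proportion remaining is 2^(−ΔΔCt). Show your committee every amplicon individually.

Validate the main pair by showing that plasmid without chromosomal contamination yields no appreciable product and that IPTG has no effect in the empty-vector strain. Plentiful antisense might also hamper the enzymes, so pool induced and uninduced RNA equally before reverse transcription and look for the mean of their linear quantities.

If just the main amplicon declines, the RNA loss is local. If the neighbors decline too, they could share responsibility for the storage phenotype. If none declines and antisense is being made, measure the protein, since its translation may still be inhibited.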